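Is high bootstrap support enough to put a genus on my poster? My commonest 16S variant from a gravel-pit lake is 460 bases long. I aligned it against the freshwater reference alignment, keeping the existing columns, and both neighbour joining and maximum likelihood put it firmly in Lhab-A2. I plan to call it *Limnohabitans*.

Both your trees use the same existing columns, so neither their agreement nor bootstrapping can reveal alignment errors. That matters because Lhab-A2 appears to lump *Limnohabitans* together with a lineage near *Polaromonas*. Take references from throughout the tribe, add long sequences from cultured *Limnohabitans*, *Polaromonas*, *Rhodoferax*, *Curvibacter* and all other close genera, then ungap and realign the whole set with your variant. Infer one tree using complete references and another using only your region. Write *Limnohabitans* if both support your variant within that genus. Otherwise, write "Comamonadaceae, Lhab-A2".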